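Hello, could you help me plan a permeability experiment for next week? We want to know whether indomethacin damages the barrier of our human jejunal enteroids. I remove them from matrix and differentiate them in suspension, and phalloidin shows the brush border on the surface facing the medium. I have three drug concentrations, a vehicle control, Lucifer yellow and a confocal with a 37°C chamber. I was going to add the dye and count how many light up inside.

Your plan is suitable, and the phalloidin result is the reason. A brush border facing the medium means that your enteroids are apical-out. Their efflux pumps send dye back to the bath, so fluorescence in the central cavity can be read as leakage.

The reading becomes unreliable in differentiated basal-out cultures. Those can concentrate Lucifer yellow inside an intact lumen, probably using BCRP, and are then judged by loading, retention and loss of signal after EDTA. Support for this is narrow and other groups' experience varies, so check for accumulation if you ever change orientation. For next week, proceed as usual.

1. Stain a portion of the experimental batch to make sure it matches your earlier preparations.
2. Prepare the vehicle and three drug groups in medium containing calcium. Include a positive control with enough EDTA to exceed the combined calcium and magnesium, and allow it 30 minutes to act.
3. Add 100 µM Lucifer yellow at 37°C and leave it in the bath.
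4. Image about 40 enteroids per group at intervals for 90 minutes, keeping the settings fixed and avoiding saturation. Record small, round, thin-walled ones separately, as they can be permeable simply through immaturity.
5. Divide the intensity in each cavity by that of the medium beside it. Expect low values throughout for intact enteroids and values approaching one after EDTA.
6. Select a boundary that separates the vehicle and EDTA groups, and apply it unchanged to all three doses. Enteroids above it count as leaky.
7. Report the percentage leaking at the same time point for every dose, and repeat with independent cultures.

If the controls behave properly and more interiors fill as the dose rises, you can conclude that indomethacin compromises the barrier under your conditions.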